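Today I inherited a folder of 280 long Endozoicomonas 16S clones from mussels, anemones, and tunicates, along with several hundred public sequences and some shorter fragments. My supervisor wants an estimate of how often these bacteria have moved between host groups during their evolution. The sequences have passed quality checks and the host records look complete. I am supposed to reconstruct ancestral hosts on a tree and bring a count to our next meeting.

My count will only mean something if the branches represent bacterial lineages. Endozoicomonas can hold divergent 16S paralogs, and each clone samples one. If I pool them, the same host shift could appear once per copy type, with excellent bootstrap support.

So I need the types before anything else. I will align sequences of at least 1,400 bases with individual copies from finished genomes, looking for blocks that separate copies within strains and recur between strains. With no accepted identity threshold, those positions are my criteria. The public sequences get typed too, and doubtful ones go aside.

I will keep the type commonest among references. Losing roughly a third would not surprise me, but I must count by host, because losing most tunicate sequences would distort the reconstruction. A large second type gets its own analysis.

Then I will realign in MAFFT Q-INS-i with Hahella and Zooshikella. I need likelihood and Bayesian trees under GTR plus gamma, and a parsimony tree. Likelihood and parsimony get 1,000 bootstraps each, and the Bayesian runs must converge.

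For each pair of fully resolved trees, I will divide the unshared splits by 2(n − 3), where n is the number of tips. Disagreement can reach about two-thirds even within one type, so I will interpret only the strict consensus, favoring host clades drawn from several animals, sites, and studies.

Fragments come afterward. I will remove other types, flag those lacking diagnostic sites, and classify the rest against my clades at 80% naive Bayesian confidence. I will also color an unfiltered tree by type and host to see whether single strains scatter.

If the backbone collapses, I can report broad host-specific clades but no firm number of shifts. Even agreeing methods may share a bias, and a finer history may need genomes.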